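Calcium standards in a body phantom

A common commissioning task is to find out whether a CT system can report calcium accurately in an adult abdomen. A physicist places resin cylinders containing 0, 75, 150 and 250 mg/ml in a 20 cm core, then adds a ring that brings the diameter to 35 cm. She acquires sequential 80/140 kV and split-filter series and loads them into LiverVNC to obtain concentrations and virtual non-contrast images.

Deactivate the iodine beam-hardening correction, and calibrate with calcium's own ratio for that diameter and acquisition. Obtain it as the slope of low-energy HU on high-energy HU, both with and without the ring. Adding the ring may steepen the sequential slope but flatten the split-filter slope, and only measurement settles this for a given machine. Left active, the correction exaggerates whichever change occurs, since iodine is more sensitive to size. Sequential images then show leftover calcium and yield about four-fifths of the true concentration, whereas split-filter images can saturate high or low.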